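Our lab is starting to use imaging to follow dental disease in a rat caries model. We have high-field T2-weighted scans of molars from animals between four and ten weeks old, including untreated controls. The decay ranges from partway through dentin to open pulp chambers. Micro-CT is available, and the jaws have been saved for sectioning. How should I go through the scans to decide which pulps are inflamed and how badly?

Begin by mapping the bright pulp horns in sound controls of each age. Nearly all healthy molars have them, so calling a bright horn edema would make almost every tooth positive. Horns beneath moderate caries look similar, despite sparse inflammation.

Next, stage lesions by micro-CT as reaching middle-third dentin, inner-third dentin or pulp. Handle scans taken before six weeks separately, since root apices may be open. Then follow the signal through adjacent slices:

- Record brightness limited to the horn as indistinguishable from normal. Only histology can settle whether early pulpitis is present.
- Record brightness extending further through the coronal pulp as suggesting spreading inflammation.
- Record a dark zone around an exposure as suggesting severe inflammation.

Avoid ranking teeth by peak intensity, because the bright area widens without a detectable rise in its peak.

These patterns rest on limited evidence from male rats of one strain at 7T, and their diagnostic accuracy is unknown. Check that held-out sound teeth score negative, then compare your readings with matched CD43 and CD68 staining.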